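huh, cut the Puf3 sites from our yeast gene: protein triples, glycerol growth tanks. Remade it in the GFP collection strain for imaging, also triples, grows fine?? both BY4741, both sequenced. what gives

My bet is that the GFP tag partly disables the protein, so three times as much no longer hurts. The collection tags are C-terminal, which can disturb activity or assembly of mitochondrial proteins. I'd consider these, in order:

1. The fusion is less active. Check that it localizes properly and is full length on a blot, then compare the unedited GFP strain with wild type and the deletion on glycerol. Normal growth won't exclude a partial defect, so the decisive test is removing the tag from the edited strain.

2. The edits aren't equivalent. Collection strains carry an ADH1 terminator and HIS3 marker after GFP, displacing the native 3′ UTR. Unless you restored that UTR, its Puf3 sites shouldn't be in the message, and the tripling needs explaining. Check by 3′ RACE.

3. The untagged strain is petite or has a second mutation, which sequencing the locus would miss. Cross it to a rho-zero tester. Diploids that grow on glycerol indicate functional mitochondrial DNA. Restoring the sites should rescue growth if the edit is responsible and that DNA is intact.

Start by spotting three independent untagged edits beside both parents on glucose and glycerol. If all three struggle, trust the phenotype and image with a small epitope tag, keeping the native UTR and confirming that the growth defect survives tagging.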